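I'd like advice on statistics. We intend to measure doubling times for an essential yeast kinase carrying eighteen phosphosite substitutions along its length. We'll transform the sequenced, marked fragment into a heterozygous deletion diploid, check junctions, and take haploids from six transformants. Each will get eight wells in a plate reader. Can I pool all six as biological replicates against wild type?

Only once you know that they share a genotype. Pooling assumes that a long series of edits survives intact every time, even with the original sequence present in the cell. Individual edits can drop out in that setting, probably when recombination or repair copies from the original. Your diploid's good chromosome could thus leave you with several different alleles. Averaging them would tend to dilute a defect, and you might declare all eighteen sites dispensable.

Substitutions can be lost despite a perfect input fragment and correct junctions. Sequence the full gene from all six haploids, paying particular attention to sites near fragment ends or far from the marker. Pool only complete mutants, counting each strain as one replicate, and label the rest by what they carry. Should the losses persist, switch to a centromeric plasmid in deletion haploids, reverify it, and use the wild-type gene on that vector as your control.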